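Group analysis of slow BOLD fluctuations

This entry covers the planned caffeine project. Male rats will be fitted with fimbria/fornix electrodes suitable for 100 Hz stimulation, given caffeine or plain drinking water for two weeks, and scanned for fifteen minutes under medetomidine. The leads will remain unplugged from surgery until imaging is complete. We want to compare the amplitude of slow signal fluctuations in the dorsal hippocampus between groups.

These data arise from spontaneous changes in blood oxygenation in a resting brain. When sedated male rats like ours receive high-frequency fimbria/fornix trains under medetomidine, their first hippocampal response is either brief or prolonged, and prolonged sessions have larger late responses. Those experiments need blind sorting before averaging. With the leads unplugged, there is no evoked response to divide the sessions, so ordinary pooling is correct.

1. Apply the standard motion correction and registration to every scan, so that movement and position contribute as little as possible to group differences.
2. Extract the dorsal hippocampal signal with one atlas mask, so that every rat contributes the same anatomy.
3. Convert it to percent of its mean and remove drift, because raw scanner units are arbitrary.
4. Calculate the mean spectral amplitude from 0.01 to 0.1 Hz. Keep one value per rat, since the rat is the independent unit.
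5. Pool all usable scans within each group, compare caffeine with water by a two-sample test, and report the difference and its confidence interval.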